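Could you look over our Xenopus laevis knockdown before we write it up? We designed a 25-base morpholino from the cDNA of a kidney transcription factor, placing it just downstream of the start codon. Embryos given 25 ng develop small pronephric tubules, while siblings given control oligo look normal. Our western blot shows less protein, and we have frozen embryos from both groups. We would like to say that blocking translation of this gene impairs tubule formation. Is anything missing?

First map your target onto the genomic sequence, because cDNA hides the introns and your oligo may be blocking splicing. Your blot would show less protein either way, and an intronless reporter would not exclude this.

1. Locate the exon boundaries, using genomic PCR if necessary, and count consecutive matching bases on each side of any junction. A junction-spanning oligo can cause intron retention even when only about 12 consecutive bases pair with the pre-mRNA. One lying wholly within an internal exon can cause skipping, even if it covers the start codon.

2. Run RT-PCR on your 25 ng embryos and their control siblings. For a junction, place primers in the two adjoining exons. For an internal exon, add primers in the exons before and after it. Look for a shorter, skipped product and a longer, retained one, whose size is the spliced length plus the intron length. Partial inhibition leaves a normal band too. Add an intronic primer if the intron is long.

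3. Rule out genomic DNA and ordinary pre-mRNA, which give the same upper band. It must survive DNase, disappear without reverse transcriptase and be enriched over controls. Sequence abnormal products and look for premature stop codons.

4. Quantify the correctly spliced product against a reference transcript. Nonsense-mediated decay can remove retained transcripts, so a faint upper band may conceal a large loss.

5. Reproduce the tubule defect with a non-overlapping morpholino, and check splicing of close paralogues, including the other homeologue if there is one.

The evidence for retention at split targets is thin, with no established frequency or minimum match, and some morpholinos leave splicing unchanged. Let your own RNA decide the wording. If it is mis-spliced, you cannot credit the small tubules to blocked translation alone.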